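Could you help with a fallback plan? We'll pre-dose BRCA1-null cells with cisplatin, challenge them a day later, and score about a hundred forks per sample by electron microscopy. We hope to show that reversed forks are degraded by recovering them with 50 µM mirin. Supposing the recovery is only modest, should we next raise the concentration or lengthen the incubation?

Both options assume that a larger drug effect would be a truer measure of one process. But the difference between treated and untreated samples includes whatever else the drug changes. Lake ecologists face this with BES, which inhibits methanogens yet can stimulate methane production from another source, possibly photosynthetic bacteria. Their subtraction yields only a net effect.

Yours would too. Pre-dosed cells rely more on PRIMPOL repriming, and MRE11 works on that gap-forming pathway as well as on reversed arms. Mirin suppresses detectable gaps and may cause additional forks to reverse. By tuning for maximum recovery, you could be tuning for that side effect and overstating degradation.

Even a full rescue wouldn't tell you whether reversed forks had been degraded or had rarely formed, so change the assay next. Run fibers with 20 minutes of IdU, followed by 60 of CldU plus cisplatin, and measure IdU length on two-color tracts. Expect about 30% mirin-sensitive shortening with the challenge alone. Then score reversal and internal gaps without mirin, with and without the pre-dose, including BRCA1-proficient cells, where fork protection is intact. If pre-dosed null cells have short tracts and mirin rescues both readouts, keep your degradation claim. If their tracts are intact, gaps rise and proficient cells reverse less, report evidence of suppressed formation.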